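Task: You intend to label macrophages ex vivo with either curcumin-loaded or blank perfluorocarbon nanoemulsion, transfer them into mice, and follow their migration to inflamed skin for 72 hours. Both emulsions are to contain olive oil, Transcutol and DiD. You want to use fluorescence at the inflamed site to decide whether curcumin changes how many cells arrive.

The usual approach treats equal fluorescence as equal cell numbers, which fails if the labels differ in brightness. A cell-free DiD emulsion can be dimmer with curcumin despite their widely separated peaks, and that could pass for poor migration. DiR remains comparably bright. This applies to 30% w/v perfluoro-15-crown-5-ether with about 5% w/v olive oil, 1.1% v/v Transcutol, 10 µM dye and nominally 1.10 mg/mL curcumin.

What to do:

1. Choose DiR for that composition, and compare the emulsions before labeling any cells.

2. Prepare loaded and blank versions at least in duplicate, on one day and from one dye stock. Use the final oil and dye concentration, and vary only the drug.

3. Store them identically. Read them in one session, undiluted and at 1:2, 1:4, 1:8 and 1:16 in water. Look for a loaded-to-blank ratio of 1 within batch variation.

4. Separately, compare aliquots held for 72 hours at 37 °C and 4 °C. Both DiD and DiR lose signal in the warmth.

5. If DiR loses too much, replace olive oil with Miglyol 812. With 25 µM DiR and curcumin, this reduces the loss, though some remains. Repeat steps 2 and 3 in the new oil.

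6. Measure fluorescence from a known number of cells in each group before transfer, since the groups may take up different amounts. If you must use emulsions of unequal brightness, first try a separate calibration for each.

Is DiR certain to solve the problem? No. Its advantage rests on very little batch data and has not been established in cells or animals. Start with DiR, and proceed to transfer when your own emulsions match and retain enough signal for the three days.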